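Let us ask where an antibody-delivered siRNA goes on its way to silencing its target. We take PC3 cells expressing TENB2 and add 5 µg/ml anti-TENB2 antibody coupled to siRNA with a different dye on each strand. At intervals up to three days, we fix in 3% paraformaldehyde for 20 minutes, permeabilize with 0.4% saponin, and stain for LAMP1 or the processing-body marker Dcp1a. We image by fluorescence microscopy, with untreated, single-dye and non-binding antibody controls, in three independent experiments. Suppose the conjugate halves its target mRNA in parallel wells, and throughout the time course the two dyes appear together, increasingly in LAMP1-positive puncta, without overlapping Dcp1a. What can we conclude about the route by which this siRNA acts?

Suppose I concluded that this siRNA acts from lysosomes, as an intact duplex and without processing bodies, and turned out to be wrong. Where would the error have entered? My controls establish that the fluorescence is real and uptake is specific, but none shows that the molecules I see are the ones doing the silencing.

That gap is very likely to matter. Endosomal escape is typically around a percent or less, and roughly hundreds to a few thousand loaded guides per cell can suffice for knockdown. Such a diffuse pool would be lost beside bright vesicles. Paraformaldehyde also fixes small RNAs poorly, so saponin and washing may remove some of it. I would expect the same pictures whether the active molecules escaped from early endosomes or lysosomes.

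I also wonder what the overlaps mean. Two dyes in one vesicle could be a duplex, separated strands or trapped degradation products. Likewise, Argonaute 2 cleaves mRNA in the cytosol without needing visible processing bodies, so the lack of Dcp1a overlap says little.

I can conclude that most of the retained label accumulates in late endosomes and lysosomes, but the silencing route remains undetermined. Most likely, a small unseen fraction escapes and loads into Argonaute 2, while the visible bulk is unproductive. To trace that fraction, I would confirm sequence-specific knockdown with a scrambled siRNA on the same antibody, measure guide strand in Argonaute 2 immunoprecipitates over time, and test whether blocking particular trafficking steps changes loading and knockdown.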